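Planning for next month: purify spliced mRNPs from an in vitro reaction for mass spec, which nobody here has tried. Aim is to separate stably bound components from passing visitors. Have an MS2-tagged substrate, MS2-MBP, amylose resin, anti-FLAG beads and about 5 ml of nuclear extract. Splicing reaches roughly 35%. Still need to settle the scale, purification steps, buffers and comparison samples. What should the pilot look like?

I'd pilot MS2 affinity purification with a gradient step, followed by a salt challenge. At 35% splicing, the main difficulty is that pre-mRNA and spliceosomes carry the tag too.

1. Start with a 1 ml reaction containing 30 to 40% extract and about 10 nM trace-labelled substrate. Prebind the RNA with a 10 to 20-fold excess of MS2-MBP for 30 minutes on ice, checking first in 25 µl that it still splices. Expect 3.5 pmol of mRNA, and perhaps 0.3 to 0.7 pmol after purification.
2. Splice for 90 minutes at 30°C, then add intron-directed DNA oligos at about 1 µM for 20 minutes so that endogenous RNase H cuts accessible pre-mRNA.
3. Separate mRNPs from spliceosomes on a 10 to 30% glycerol gradient in 20 mM HEPES pH 7.9, 100 mM KCl and 1.5 mM MgCl2. Choose fractions by denaturing gel, watching for tagged cleavage fragments.
4. Bind the pool to about 50 µl of amylose resin and split it. Wash at 150 or 300 mM KCl with 0.05% NP-40, finish with detergent-free washes, and elute in 20 mM maltose.
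5. Process an intronless RNA matching the spliced product and a no-RNA control identically. These reveal splicing-independent binders and background, respectively.
6. Follow counts at every step and blot for eIF4A3 and Y14, with an snRNP protein to reveal spliceosome contamination. Send one trial set for mass spec before scaling up.

Stable components should be enriched over the intronless control and survive the higher salt, normalised to recovered RNA. Salt resistance is only a proxy for residence time, so confirm interesting hits with a competitor RNA chase.

The pilot uses about 1.2 ml of extract, and triplicates would take nearly all the rest, so arrange more now. Gel filtration can replace the gradient. If pre-mRNA persists, add FLAG-MAGOH extract before splicing and a second, anti-FLAG step, accepting lower yield and selection for EJC-containing particles.

If salt discriminates poorly, try 1% Empigen BB on a small anti-FLAG pulldown from a reaction spliced with FLAG-Y14 or FLAG-eIF4A3. The assembled EJC core stays on RNA without crosslinking, while loosely recruited eIF4A3 comes off spliceosomes. Other genuine mRNP components may be lost too, so keep a mild sample alongside, check recovery by counts, and wash out the detergent before mass spec.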